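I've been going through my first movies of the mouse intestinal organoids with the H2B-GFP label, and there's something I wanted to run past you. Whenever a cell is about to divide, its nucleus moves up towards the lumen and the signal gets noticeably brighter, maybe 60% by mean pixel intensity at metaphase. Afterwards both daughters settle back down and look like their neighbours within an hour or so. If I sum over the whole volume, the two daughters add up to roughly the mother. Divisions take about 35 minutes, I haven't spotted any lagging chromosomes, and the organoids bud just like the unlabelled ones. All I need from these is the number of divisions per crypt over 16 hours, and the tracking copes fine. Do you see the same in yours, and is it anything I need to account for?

What you're describing is normal, and you don't need to correct for it. I don't have movies of my own, but both effects are well known in intestinal organoids.

The movement is interkinetic nuclear migration. Crypt nuclei normally sit basally and move towards the lumen as the cell prepares to round up and divide, after which the daughters settle back into the layer. The brightening comes from chromosome condensation, which packs the same H2B-GFP into a smaller volume and raises the mean pixel intensity. Summing over the volume was the right check, and the daughters adding up to the mother is just what you'd expect. Divisions of about 35 minutes, clean segregation and normal budding also suggest that the cells are tolerating the label and the imaging well.

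For the counts, score each division once at a fixed landmark. Anaphase onset is the easiest, and it settles whether divisions at either end of the movie fall inside your 16 hours. Use the same definition of the crypt boundary throughout, and include only crypts that stay fully within the stack. If you're comparing conditions, record which organoid and culture each crypt came from, since crypts from one organoid aren't independent replicates.

The bright, apical metaphases actually make divisions easier to spot. As your tracking already copes, keep your settings and go ahead with the counting.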